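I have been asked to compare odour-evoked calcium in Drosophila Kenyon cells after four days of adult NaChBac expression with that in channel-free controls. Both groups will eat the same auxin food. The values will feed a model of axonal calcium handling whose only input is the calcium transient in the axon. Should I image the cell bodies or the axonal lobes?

Auxin might affect the responses, but both groups receive it, so that comparison is fair.

More interesting is that I will be reading a signal with two possible sources. When one source fails, the other can hide the failure. After four days of this sodium channel, axonal calcium looks normal while spikes have almost vanished, probably because slow depolarisations still admit calcium. Anyone inferring firing from the lobes would be misled.

That error requires an inference about firing, though, and this job makes none. The model takes axonal calcium however it got there. The substitution may well happen in my flies, and the transient will still be the quantity requested. Cell bodies would give me the wrong compartment. I will image the lobes with identical settings in both groups and hand over the axonal ΔF/F traces.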